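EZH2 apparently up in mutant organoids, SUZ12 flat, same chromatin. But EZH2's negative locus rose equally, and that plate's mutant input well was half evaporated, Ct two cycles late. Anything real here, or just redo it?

The EZH2 rise is most likely an input artefact. An input Ct two cycles late inflates percent input about fourfold, and an equal rise at the negative locus means there is no gain in specific enrichment. I'd redo the qPCR, but not the ChIP yet.

1. Compare the raw EZH2 IP Cts between mutant and control. If they are similar and only the input moved, you have your explanation. Target over negative locus, calculated from the IP Cts alone, is a useful check that bypasses the input.
2. Check what that well fed into. A single reaction well affects only its own primer pair, so it explains both loci only if its Ct was used for both, or the other input wells were also affected. If SUZ12 used a healthy input from the same chromatin, its flat result fits.
3. Rerun the leftover IP and input DNA in triplicate, with both genotypes and both loci on one plate. Seal it firmly, spin it down and avoid the edge wells.

If both loci remain high with a sound input, suspect higher background in that IP, such as uneven washing or bead carryover, and repeat the ChIP with IgG alongside. I'd only believe an EZH2 gain if the target rises relative to the negative locus in independent organoid preparations.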